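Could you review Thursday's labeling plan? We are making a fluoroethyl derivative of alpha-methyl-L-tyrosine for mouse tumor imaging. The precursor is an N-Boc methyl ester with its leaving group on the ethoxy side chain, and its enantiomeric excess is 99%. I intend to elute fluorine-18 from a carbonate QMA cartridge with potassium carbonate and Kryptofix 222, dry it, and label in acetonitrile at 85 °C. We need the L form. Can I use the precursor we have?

Yes, use it with your usual procedure.

Configuration is at risk during hot, basic labeling when the stereocenter next to the ester carries a hydrogen. An ordinary tyrosine protected as a Boc methyl ester can become almost racemic. In that case, tosylate elution barely helps, and bicarbonate conditioning leaves the eluate more basic than a water rinse would. The better remedy appears to be N-trityl and tert-butyl protection.

Your compound has a methyl group in place of that hydrogen. It cannot enolize at its stereocenter, so new protecting groups would bring no stereochemical benefit.

On Thursday, trap the fluoride and elute with your carbonate and Kryptofix mixture. Dry it azeotropically with acetonitrile, add the precursor in anhydrous solvent, and heat at 85 °C. Follow incorporation by radio-TLC, then deprotect, purify and formulate as usual. Confirm identity against the nonradioactive reference and run your routine quality checks.

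Choose the heating time and amount of base for yield and chemical purity. The product should retain the enantiomeric excess of your starting material.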